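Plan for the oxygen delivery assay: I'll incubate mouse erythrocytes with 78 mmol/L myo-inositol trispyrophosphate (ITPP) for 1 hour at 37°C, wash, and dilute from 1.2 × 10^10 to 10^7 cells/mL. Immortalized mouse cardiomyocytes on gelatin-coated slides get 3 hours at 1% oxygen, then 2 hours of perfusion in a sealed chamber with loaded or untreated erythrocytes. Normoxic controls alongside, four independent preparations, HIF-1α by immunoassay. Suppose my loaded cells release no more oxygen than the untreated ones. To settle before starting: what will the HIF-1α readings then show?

Picture what your cardiomyocyte experiences. Over three hours at 1% oxygen, its prolyl hydroxylases slow and HIF-1α accumulates. Once perfusion starts, it keeps making the protein and destroys it at a rate set by the oxygen arriving. Because turnover takes only minutes when oxygen is available, the level after two hours reflects conditions in the chamber.

Could it also meet enough free ITPP to lower HIF-1α directly? Even without washing, your 1,200-fold dilution would reduce 78 mmol/L to 65 µmol/L, and washing should cut that to roughly a micromolar or less. The erythrocytes occupy only about 0.05% of the perfusate, so complete leakage of an internal load of several millimolar would add just a few micromolar. This highly charged molecule would then have to enter the cardiomyocyte, or act at its surface, with considerable potency. That is unlikely to produce a false benefit.

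The cell also responds to dissolved oxygen. Your erythrocytes carry roughly 10 µmol/L of oxygen, whereas air-equilibrated medium holds about 200 µmol/L. Aerated perfusate would therefore clear HIF-1α in both arms, as could several minutes in air before lysis. That would lower both readings together without creating a difference between them. Keep the medium hypoxic and lyse promptly, so that a real benefit would have room to show.

If the loaded cells release no more oxygen, your cardiomyocytes experience essentially the same two hours in either arm, and HIF-1α should be about the same with loaded and untreated erythrocytes. With hypoxia maintained through perfusion and harvest, both readings should stay above the normoxic controls, and any relief from the erythrocytes will be shared equally. You should not expect an extra fall from ITPP loading.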